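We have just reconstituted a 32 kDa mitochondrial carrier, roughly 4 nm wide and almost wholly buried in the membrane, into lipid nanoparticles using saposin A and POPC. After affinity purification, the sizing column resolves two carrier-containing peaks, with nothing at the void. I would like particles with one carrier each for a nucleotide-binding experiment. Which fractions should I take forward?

Most people would take the later peak, and here that is right. The order can reverse when a protein crowds a circularized scaffold, because a second copy replaces lipid inside a belt of fixed length and can leave a more compact disc. Your particles use saposin A, which accommodates more cargo by recruiting more subunits. Nothing fixes their perimeter, so two carriers should make a larger particle that elutes sooner. Pool the center of the later peak, confirm its occupancy in cryo-EM class averages, and proceed with binding.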